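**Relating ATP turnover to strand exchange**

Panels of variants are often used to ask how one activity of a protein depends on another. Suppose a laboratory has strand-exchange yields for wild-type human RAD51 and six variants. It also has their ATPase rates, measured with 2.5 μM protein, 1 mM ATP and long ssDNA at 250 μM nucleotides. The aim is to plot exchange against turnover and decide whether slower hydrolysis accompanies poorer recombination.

Such a plot is informative only if the turnover axis preserves the differences between proteins. Abundant DNA seems a safe way to activate them all, but wild-type RAD51 has a DNA optimum, above which it loses activity. Since variants may lose proportionally less, a gap of nearly twofold can close. At 100 nucleotides per protomer, the points may bunch together whatever the true relationship is.

The essential correction is to remeasure turnover near stoichiometry. Calculate DNA (μM nucleotides) = 3 × RAD51 (μM), which here gives 7.5 μM. Then bracket that value for every protein with ratios of 0, 1, 2, 3, 4, 6, 10 and 30, at constant protein and 1 mM ATP. Finding equal rates at two high ratios is no substitute, because both may lie far below the maximum.

Use these curves to decide which proteins belong on a common axis. Those peaking at the wild-type ratio can be compared directly, and a reduced peak that further DNA cannot raise is unlikely to reflect weak binding. Those peaking later may bind or assemble poorly, which could itself impair exchange. Verify their concentrations, assay their binding by another technique and present their full curves separately. Inspect the zero- and low-DNA points as well, and give absolute rates beside fold stimulation, since basal activity can be elevated.

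At the shared optimum, measure triplicate rates from about 5 μM to 1 mM ATP. Fit v = kcat[E][ATP]/(Km + [ATP]), where [E] counts protomers. Now plot the independently measured exchange yields against both kcat and kcat/Km. Some slow variants may well remain proficient.

The decline is documented for circular phage ssDNA at 37 °C and pH 7.5, with 1 mM magnesium and roughly 75 mM monovalent salt. Its mechanism is unsettled, and direct evidence of masking is sparse. Repeat the titration for other buffers, oligonucleotides or recombinases, where activity may simply plateau.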